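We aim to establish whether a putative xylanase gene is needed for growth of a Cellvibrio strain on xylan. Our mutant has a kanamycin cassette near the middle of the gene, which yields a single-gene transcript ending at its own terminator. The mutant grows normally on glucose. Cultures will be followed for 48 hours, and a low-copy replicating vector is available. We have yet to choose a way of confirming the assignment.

One might fear that the mutant is simply sickly, but normal growth on glucose argues against that.

Adding the gene back would put matching sequences on plasmid and chromosome, where they could recombine and restore more than intended. In an operon, this is probably how a one-gene plasmid can revive silenced downstream genes and take the credit for their work. That error requires other genes to depend on the interrupted transcript. This transcript contains only one, so even a crossover would restore just the function being tested.

Ordinary complementation is therefore the right method. Clone the gene with its own promoter, and compare wild type, mutant, empty vector and complemented mutant on xylan, using three independent cultures of each. If the gene restores growth and the empty vector doesn't, attribute the defect to its loss.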